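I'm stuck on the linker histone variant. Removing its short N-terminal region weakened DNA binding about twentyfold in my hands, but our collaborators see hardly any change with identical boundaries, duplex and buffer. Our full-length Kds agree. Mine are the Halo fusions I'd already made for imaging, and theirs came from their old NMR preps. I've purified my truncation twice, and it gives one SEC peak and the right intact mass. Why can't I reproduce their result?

My best bet is the Halo tag. Their NMR preps are presumably untagged or carry only a small tag, so you are comparing different proteins, and both results could be right. Matching full-length Kds only show that Halo is harmless while the N-terminal region is present.

If your Halo is N-terminal, the deletion removes a natural spacer and puts a 33 kDa acidic protein right beside the globular domain, where it could obstruct or repel DNA. If it is C-terminal, that explanation is weaker, although Halo could still compete for the basic tail and make binding more dependent on the N-terminal region. Neither effect would show up by SEC or intact mass, and both would recur in every prep.

The quickest test is to remove the tag. Many Halo vectors have a TEV site in the linker, so check yours, digest both proteins overnight at 4 °C with about 1:50 TEV by mass, and keep mock-digested controls. Cation exchange or heparin should readily separate the histone from Halo. Then titrate all four samples together. Linker histones absorb poorly at 280 nm, so quantify the cleaved proteins by A205 in a compatible buffer or by amino acid analysis. If there is no cleavage site, reclone as cleavable His-SUMO fusions.

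If the cleaved truncation recovers its affinity, report the untagged values. If it stays weak, swap proteins with your collaborators and run everything in one assay. A difference that follows the protein calls for intact mass and fresh concentration measurements on their old stocks, including a check for leftover tag residues that could replace the lost positive charge. A difference that follows the lab points to the assay. In particular, keep DNA well below the Kd, since too much probe makes different affinities look alike.

If Halo does prove responsible, revisit any imaging with that truncation, because faster exchange or weaker chromatin association could be the same artifact. Moving the tag or adding a long flexible linker may fix it, but check binding before imaging again.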